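Why would bacteria gain nothing from an iron carrier they can use perfectly well? Sometimes the answer is the protein digest enriching their medium, which delivers iron through the same transporters. The controls already flourish. Whenever the background provides what you are adding, a small response tells you little about its importance.

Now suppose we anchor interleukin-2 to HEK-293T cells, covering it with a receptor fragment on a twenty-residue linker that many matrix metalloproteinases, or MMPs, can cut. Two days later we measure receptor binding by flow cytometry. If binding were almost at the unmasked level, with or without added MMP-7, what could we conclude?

You may want to say that the mask is useless. But put MMP-7 in place of the iron carrier, and the cells in place of the medium. An excellent mask, cut off before we arrived, would give exactly that result.

And these cells do express MMP-2, -11, -15, -16 and -17, sufficient in some hands for almost total activation. Other labs' results are mixed, so test it. Swap in twenty residues cut by 3C protease, which the cells lack. If binding stays high, improve the mask. If it falls, suspect the host. Don't count on marimastat for complete masking, because activity survives that inhibitor. Knock out all five genes, which can remove the background, and see whether MMP-7 now takes binding from the 3C baseline to the unmasked level.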